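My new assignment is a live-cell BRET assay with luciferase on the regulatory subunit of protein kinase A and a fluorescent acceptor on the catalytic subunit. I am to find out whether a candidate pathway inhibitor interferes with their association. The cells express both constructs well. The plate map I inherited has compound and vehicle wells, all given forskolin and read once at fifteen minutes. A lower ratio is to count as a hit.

Forskolin raises cAMP, which loosens this complex and lowers BRET. An inhibitor preventing that step would read higher than vehicle, and I would reject it. The same logic explains why CGS9343B leaves more calmodulin on KSR1 after EGF.

I will record forskolin alone first to find the plateau. Then I will test vehicle and compound with and without forskolin on three separate days. After background subtraction, I will scale to resting vehicle and compare stimulated-minus-resting values. An unchanged baseline with a smaller fall means release was inhibited, although the block could lie upstream.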